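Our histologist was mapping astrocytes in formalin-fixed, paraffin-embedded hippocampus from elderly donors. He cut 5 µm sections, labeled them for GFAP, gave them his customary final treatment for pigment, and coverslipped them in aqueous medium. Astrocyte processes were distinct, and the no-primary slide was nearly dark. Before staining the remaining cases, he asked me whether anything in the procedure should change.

His final treatment is copper sulfate, and he can leave it where it is. Timing becomes a concern when blocks several millimeters thick are immunolabeled and solvent-cleared. There, copper after staining can suppress the specific signal along with the pigment, so it belongs before the antibodies. He is working with 5 µm sections in aqueous mountant. For these, quenching afterward is established practice and usually costs only a modest amount of signal.

He should continue with his routine.

1. Dewax the slides and rehydrate through graded ethanol to water.
2. Perform the antigen retrieval already validated for his antibody. Heated citrate is ordinary for mounted sections.
3. Block, incubate with the GFAP antibody at its established dilution, and wash in PBS. Include a no-primary slide in each run.
4. Apply the fluorescent secondary away from light, and wash again.
5. Rinse briefly in water, then immerse in his usual copper solution. A typical bath contains 1–10 mM copper sulfate in 50 mM ammonium acetate, pH 5. He should keep the concentration and time that already work for him.
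6. Rinse in water, return to PBS, counterstain if desired, and mount in aqueous medium.
7. Image every case with the same illumination and exposure.

Copper quenching gives mixed results across laboratories, so a quick local check is sensible, particularly when he changes fluorophore. He can stain adjacent sections, omit the bath from one, and include a no-primary partner for each. Measuring background and background-subtracted GFAP intensity separately will show how much pigment he removes and how much label he gives up. Slight dimming is acceptable provided that fine processes remain easy to follow.

His distinct processes and dark control are what a working section protocol should produce. I recommended that he proceed with the remaining cases.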